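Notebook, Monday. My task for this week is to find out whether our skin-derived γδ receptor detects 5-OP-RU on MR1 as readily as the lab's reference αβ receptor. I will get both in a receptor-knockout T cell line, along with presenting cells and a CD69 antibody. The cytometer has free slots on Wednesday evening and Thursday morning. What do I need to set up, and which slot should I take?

Thursday tempts me, with one dose left overnight. But in transduced lines, MR1-reactive receptors about tenfold apart in early sensitivity can reach the same CD69 level that way, so a tie would not answer my question. Reading at about four hours exposes such a gap without extra reagents. I need a titration from 0.0001 to 1 nM, plus four-hour anti-CD3 wells, where similar responses will exclude a general signalling defect. I'll start at noon on Wednesday, stain at four, take the evening slot, and compare the doses that give equal CD69 intensity.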